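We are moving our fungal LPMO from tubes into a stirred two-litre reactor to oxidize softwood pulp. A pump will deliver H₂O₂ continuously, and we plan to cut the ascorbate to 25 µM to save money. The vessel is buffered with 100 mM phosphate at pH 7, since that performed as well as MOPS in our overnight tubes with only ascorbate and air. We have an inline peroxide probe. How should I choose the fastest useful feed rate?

Recheck the buffer under feeding first. Your tubes were probably limited by peroxide generation, so their agreement cannot rule out inhibition. In some LPMOs, phosphate slows copper reduction about tenfold and shortens working life. Few enzymes have been examined, so yours needs its own comparison.

Set up small vessels with phosphate, MOPS and Bis-Tris at matched pH and temperature. Give each 100 µM ascorbate and a 50 µM peroxide pulse, and measure the initial consumption rate. Then increase the feed stepwise, logging peroxide and sampling oxidized products. When peroxide accumulates, stop the pump. If consumption has stalled, add ascorbate to exclude depletion, then fresh enzyme. A restart only after enzyme indicates inactivation.

Repeat at 25 µM ascorbate and, separately, with less pulp. Each reduction supports roughly twenty cleavages, but scarce reductant or poorly accessible fibre can make re-reduction limiting. A widening buffer gap suggests this is happening.

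Choose the buffer on both initial rate and total turnover, and feed below the rate at which peroxide accumulates at your intended ascorbate level.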